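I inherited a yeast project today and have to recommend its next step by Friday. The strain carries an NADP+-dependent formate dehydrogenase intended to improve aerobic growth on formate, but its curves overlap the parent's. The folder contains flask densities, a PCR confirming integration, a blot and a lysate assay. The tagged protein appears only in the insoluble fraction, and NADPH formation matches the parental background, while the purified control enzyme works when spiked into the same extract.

My first question is whether a real benefit could be hidden here. That can happen when a working enzyme supplies NADPH but also raises reactive oxygen species, particularly while formate is inhibiting respiration. It requires an active enzyme, though. Ours is insoluble and adds no detectable activity, and the spiked control shows that the assay works. With no extra NADPH being made, unchanged growth is just what I should expect. I will handle this as a routine expression problem.

I will sequence the integrated cassette first. If it is correct, I will try a lower growth temperature, a weaker promoter and moving the tag, with a different homolog as my fallback. Each version gets a soluble-fraction blot and an NADPH assay at 340 nm. Only active versions go on to growth tests, with three independent clones apiece.

Friday's recommendation is to repair expression. Should an active version still give no gain, I would then compare it and the parent with and without an antioxidant, since reports of that stress effect conflict and our strain would need its own check.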